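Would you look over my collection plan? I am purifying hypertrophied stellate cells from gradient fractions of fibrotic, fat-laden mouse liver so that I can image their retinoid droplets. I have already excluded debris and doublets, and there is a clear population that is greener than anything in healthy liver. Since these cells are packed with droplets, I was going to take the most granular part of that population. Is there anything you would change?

Yes, cap side scatter and take the medium band. Your proposed gate would mostly deliver opaque, diffusely glowing cells without distinct droplets, although they would still look pure by fluorescence. View side scatter on a linear scale to separate the bands, using the 561 nm laser if you can. The evidence is slim, so test-sort both bands, check them by phase contrast and fluorescence, and put the cap where opaque cells start dominating. Expect only around half of the medium band to be intact, and collect two to three times your requirement before allowing for losses.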